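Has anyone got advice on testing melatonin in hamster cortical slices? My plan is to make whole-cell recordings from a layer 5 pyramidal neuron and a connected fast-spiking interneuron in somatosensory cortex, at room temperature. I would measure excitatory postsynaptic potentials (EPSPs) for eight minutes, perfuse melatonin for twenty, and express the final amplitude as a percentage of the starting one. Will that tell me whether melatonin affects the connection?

It will only if the connection would otherwise stay constant. In rat somatosensory slices, EPSPs from patched layer 5A pyramidal cells to fast-spiking interneurons almost double in 20–30 minutes with nothing added, because transmitter release increases. Layer 2/3 pairs there generally don't change. That leaves the hamster case open, but a similar rise would mask inhibition or pass for enhancement by melatonin.

Run about five drug-free pairs first. Start promptly at pyramidal break-in, since a long search for a partner could hide the rise, and continue for 50 minutes. Evoke two spikes at 10 Hz every 7–10 seconds, dropping recordings whose access resistance shifts by over 15%. Plot amplitude against time. Compare the first and last ten minutes for amplitude, transmission failures and paired-pulse ratio (second EPSP over first).

If the plots are level, keep your eight-minute baseline. If they climb, report the early properties separately, collect 50–100 flat sweeps after your own plateau, and then add melatonin, comparing with equally stimulated controls at the same recording times.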